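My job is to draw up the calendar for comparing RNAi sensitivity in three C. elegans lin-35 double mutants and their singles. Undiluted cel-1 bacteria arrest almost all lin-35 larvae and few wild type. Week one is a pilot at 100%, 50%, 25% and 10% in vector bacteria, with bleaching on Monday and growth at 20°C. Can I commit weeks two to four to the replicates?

Those dates hold only if the pilot delivers a working dose, and its very first step removes half the treatment. Where an outcome switches on at a critical level, the entire passage from everyone responding to almost nobody can fit inside that step.

Arrest probably requires a critical depth of cel-1 knockdown, which this weak clone only just reaches in lin-35. I could finish week one with a fully arrested plate and three healthy ones. Then I'd either repeat the pilot or spend three weeks at a dose too weak to reveal enhancement.

A mere 1.5-fold dilution can leave only about 5% of lin-35 larvae arrested. That figure has little replication behind it, and our induction may shift it, so the pilot stays, with new mixtures: 100%, 85%, 75%, 67% and 50%, from cultures matched for density. I want the strongest giving about 5–20% arrest, with two parts RNAi to one part vector as first candidate. Since I'm looking for a rise, I won't spend days hunting a midpoint. I'll confirm the replicate dates once I have that low baseline.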